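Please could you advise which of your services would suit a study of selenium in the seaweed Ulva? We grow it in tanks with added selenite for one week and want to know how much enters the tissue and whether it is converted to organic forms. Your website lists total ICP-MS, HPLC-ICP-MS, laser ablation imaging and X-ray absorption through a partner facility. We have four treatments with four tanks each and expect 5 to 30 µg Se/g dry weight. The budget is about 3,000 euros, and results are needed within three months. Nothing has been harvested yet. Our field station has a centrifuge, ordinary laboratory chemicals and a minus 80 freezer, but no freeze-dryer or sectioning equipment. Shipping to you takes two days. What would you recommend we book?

We recommend total ICP-MS on all sixteen tanks, plus HPLC-ICP-MS on as many as the budget allows. Totals tell you how much selenium accumulated, while HPLC separates selenite and selenate from organic forms such as selenomethionine and methylselenocysteine. Your expected concentrations are ample for both.

Speciation is the more expensive part, so request quotes for sixteen and for eight samples, and confirm the turnaround before dosing. Comparing conversion statistically needs at least three tanks per treatment. If that costs too much, one pooled sample per treatment will show whether conversion occurs. Specify enzymatic extraction, since water alone misses protein-bound selenomethionine, and ask for extraction and column recoveries so you know how much selenium remains unidentified.

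You can skip laser ablation, which shows where selenium sits. X-ray absorption would be a useful follow-up if much of it proves unextractable or you suspect elemental selenium, but beamtime may not fit your deadline.

At harvest, take several thalli per tank, totalling about 10 to 20 g fresh weight. Wipe off surface growth, rinse well in selenium-free seawater, then dip for a few seconds in deionised water to remove salt. Blot, weigh and divide into portions for totals, speciation and a reserve, and freeze immediately at minus 80. Avoid oven drying or preservatives, which can change the selenium forms.

Rinsing may leave some selenite on the surface, overstating uptake and understating the organic share, so include a few pieces exposed for only a minute to estimate that contribution. Phosphate helps remove it from some marine microalgae, but may not from Ulva. If you can run a pilot, compare the seawater rinse with three cold washes in isotonic NaCl containing 25 mM sodium phosphate at pH 7.5, and switch if selenite in the tissue extracts falls while organic forms hold steady. Also freeze some starting tissue and filtered tank water from the beginning and end, in case you need to verify the exposure.

Ship early in the week with enough dry ice for four days, keeping the reserves with you, and ask for freeze-drying and dry weights to be included in the quote. Arrange the dry ice before harvesting, because thawing can alter speciation. If you cannot get any, a rented liquid nitrogen dry shipper works well.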